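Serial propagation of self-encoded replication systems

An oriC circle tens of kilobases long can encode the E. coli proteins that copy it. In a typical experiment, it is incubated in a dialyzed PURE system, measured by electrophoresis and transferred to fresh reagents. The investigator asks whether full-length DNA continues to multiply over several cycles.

Sharing proteins does not doom such a system to rapid takeover by smaller replicons. These probably originate from broken, religated templates, so restricting their supply can substitute for compartmentalization in short experiments.

Start with intact circles and maintain 8% (w/v) dextran 200,000 in both dialysis chambers. At each transfer, dilute by the fold increase in full-length supercoiled DNA. Verify suppression of smaller bands against a control without polymer over at least three cycles. Neither removal of existing parasites nor protection much beyond five cycles is established.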